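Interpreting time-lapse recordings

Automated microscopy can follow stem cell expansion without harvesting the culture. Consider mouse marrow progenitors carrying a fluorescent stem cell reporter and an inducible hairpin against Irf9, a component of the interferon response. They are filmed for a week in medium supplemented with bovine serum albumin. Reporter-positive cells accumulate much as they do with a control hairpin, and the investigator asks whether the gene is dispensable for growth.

The recordings answer that question only for this medium. Cells grown with albumin mature rapidly and secrete inflammatory cytokines, which may substitute for resting interferon signals. Stronger knockdown could therefore look equally harmless.

Film both hairpins again, dividing each marrow preparation between the original medium and low-inflammation, albumin-free polyvinyl alcohol (PVA) medium. Within each medium, divide the knockdown's stem cell number by the control's, then compare log ratios, paired by mouse. Lower values in PVA expose a hidden requirement. Cytokine substitution remains a tentative explanation, testable by adding cytokines back to PVA.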